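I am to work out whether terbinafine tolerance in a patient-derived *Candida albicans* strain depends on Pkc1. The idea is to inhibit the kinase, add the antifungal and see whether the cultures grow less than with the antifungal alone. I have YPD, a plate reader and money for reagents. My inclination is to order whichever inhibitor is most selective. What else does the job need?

Selectivity would lead me to cercosporamide, and I could wrongly clear Pkc1. There is a clinical isolate in which, in YPD, that compound boosts fluconazole and fenpropimorph but gives terbinafine no help. Staurosporine boosts all three, and removing *PKC1* leaves laboratory strains hypersensitive to terbinafine.

Why should one pairing fail? The compounds might interact in a way that inactivates one of them, or cercosporamide might have an off-target effect, such as reducing terbinafine uptake. Neither explanation is established, and my choice doesn't depend on which, if either, is right.

I'll use 37.5 ng/mL staurosporine with 2 µg/mL terbinafine in YPD and take OD600 after 48 hours at 30°C. As my strain may behave differently, the same plate will carry vehicle and cercosporamide arms, with every compound at a dose that alone permits most growth. Dividing each arm by its terbinafine-free control will separate sensitization from toxicity.

Staurosporine's many targets mean that pinning an effect on Pkc1 takes genetics. I'll order it today and plan to follow any enhancement by deleting and restoring the gene.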